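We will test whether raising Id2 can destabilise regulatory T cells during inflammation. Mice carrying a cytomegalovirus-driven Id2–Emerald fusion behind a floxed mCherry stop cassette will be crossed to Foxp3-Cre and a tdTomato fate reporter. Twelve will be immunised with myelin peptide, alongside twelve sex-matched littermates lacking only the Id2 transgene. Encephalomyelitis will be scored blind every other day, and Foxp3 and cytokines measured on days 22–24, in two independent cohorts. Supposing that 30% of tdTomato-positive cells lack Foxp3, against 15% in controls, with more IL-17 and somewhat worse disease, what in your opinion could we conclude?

Let's begin with the promoter, which may push Id2 well above natural levels. That would matter greatly if we were claiming that endogenous Id2 normally drives Foxp3 loss. But we are asking whether raising Id2 can do so, and overexpression is the intended intervention. The dose limits how far we generalise without undoing the comparison.

Next we look at the colours. Unrecombined cells express mCherry only in the transgenic mice, so spillover could put conventional T cells into the tdTomato gate. With roughly ten conventional cells per Treg, misclassifying about 2% could produce our difference. However, tdTomato reporters are usually very bright, and the two proteins are separable with suitable filters and an mCherry-only control. We can also confirm that the Foxp3-negative cells carry Emerald. Spillover would not explain worse disease, so it is unlikely to be the whole story.

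Finally, the labelled pool includes some cells that expressed Foxp3 only briefly, and Id2 could favour their expansion. We cannot apportion that from an endpoint percentage, so the doubling is not a measured conversion rate. Transferring purified Tregs would separate the contributions.

Taken together, we can conclude that forced Id2 expression in the Foxp3 lineage doubles the share of cells that have lost Foxp3 during encephalomyelitis, with more IL-17 and modestly worse disease. That supports the proposal that raising Id2 can destabilise Tregs towards a TH17-like state. It does not establish that normal Id2 levels are necessary or sufficient, or that the former Tregs themselves cause the extra disease.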